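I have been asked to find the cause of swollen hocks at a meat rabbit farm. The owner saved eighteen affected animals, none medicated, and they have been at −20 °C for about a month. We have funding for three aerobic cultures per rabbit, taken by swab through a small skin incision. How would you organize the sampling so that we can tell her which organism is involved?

Treat the skin with 70% alcohol before you flame it. Fur can shelter bacteria from brief heat, and on a thawed carcass the survivors may crowd out the organism you want.

After a cold thaw, and before opening the abdomen or chest, clean the site and apply the alcohol. Allow the fur to dry fully, clear away the bottle and wipes, and give the site 2–4 seconds of flame. Incise with an unused sterile scalpel and swab the synovium, keeping clear of the skin. Ship in Amies medium that day, and note the lesions inside.

Spend your first culture on a normal-looking opposite joint and the other two on the worst joints. Even careful preparation leaves considerable background growth, and the control helps reveal it, although it could itself be infected. Favor pathogens that grow abundantly, alone and mainly from joints with lesions.

This advice is borrowed from limited piglet evidence. Calculate mixed cultures divided by joints swabbed after your first few rabbits, and consider aspirating freshly euthanized animals if that stays high.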